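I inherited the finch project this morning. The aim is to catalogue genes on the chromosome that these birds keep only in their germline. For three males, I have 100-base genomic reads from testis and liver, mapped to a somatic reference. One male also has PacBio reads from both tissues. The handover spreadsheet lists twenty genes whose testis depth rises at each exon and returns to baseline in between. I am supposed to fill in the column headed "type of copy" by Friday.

My first impulse is to enter "retrocopy" twenty times. But what would an old, complete copy look like? If its exons stayed conserved while its introns drifted, the exonic reads would map and the intronic reads would be lost. I would see these same peaks, possibly with equally crisp borders. I need to find out what lies between the exons.

I will start by scaling each library to its genome-wide mean and taking the testis-to-liver ratio R for exons and introns separately. Exonic 2R − 2 approximates the extra copies at a single-copy diploid locus. Testis is a mixture of cells, so that gives me only a tissue average, and weak liver coverage would inflate it.

Next I will run both PacBio sets through a genomic aligner. If the testis excess now spans the introns, and they carry far more variants than the exons, I have a complete duplicate. That would hint at age and purifying selection without proving function.

What if the excess disappears? I cannot dismiss a retrocopy, since default NGM-LR or BLASR can miss one. I must give the candidate reads, clipped and unmapped ones included, to splice-aware GMAP and look for directly joined exons. That needs its own run, because most ordinary genomic reads may go unmapped.

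For the other two birds, I will seek testis-specific exon-exon junctions and assemble the clipped tails and unmapped mates of exonic reads. Clipping itself settles nothing, so I need to see whether the sequence continues into another exon or an altered intron. This check is logical, but comparing read types is the demonstrated route, and even that rests on examples from one fish group.

Finally, each call must account for every alignment and recur across birds. Anything without structural support gets entered as "exons amplified, either retrocopy or complete copy with divergent introns."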